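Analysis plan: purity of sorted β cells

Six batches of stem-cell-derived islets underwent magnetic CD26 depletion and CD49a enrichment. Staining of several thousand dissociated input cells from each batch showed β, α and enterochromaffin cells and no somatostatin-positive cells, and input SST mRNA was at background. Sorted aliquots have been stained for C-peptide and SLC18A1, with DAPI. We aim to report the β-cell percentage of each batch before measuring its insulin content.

When the starting islets contain δ cells, these can follow β cells into the CD49a+ fraction, and somatostatin should be the second antibody. That carryover varies between laboratories and needs checking locally. Here, the input measurements show that there was no δ population to carry over, so the existing panel is appropriate.

We will score 500 cells per batch and divide the C-peptide-positive, SLC18A1-negative count by all DAPI+ cells to estimate β purity. SLC18A1-only cells will be reported as enterochromaffin carryover, and the insulin assays will proceed as scheduled.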